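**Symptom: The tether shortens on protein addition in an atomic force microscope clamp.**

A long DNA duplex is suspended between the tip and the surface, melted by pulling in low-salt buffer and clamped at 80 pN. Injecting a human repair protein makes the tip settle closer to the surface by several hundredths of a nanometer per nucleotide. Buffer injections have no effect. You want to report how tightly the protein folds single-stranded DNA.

**Possible cause:** Melting usually leaves the complementary strand attached but slack. A protein that links the strands spreads the tension across both, reproducibly shortening the tether without folding either.

**Check:** On a bare single-strand curve, subtract the extension at 40 pN from that at 80 pN. Expect about 0.05 nm/nt. Similar shortening suggests complete linking, though it is indirect evidence, and less could mean partial linking.

**Remedy:** Anchor one strand at both ends, digest its partner and repeat with matching force, buffer and protein occupancy. Interpret only this tether's shortening as folding.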